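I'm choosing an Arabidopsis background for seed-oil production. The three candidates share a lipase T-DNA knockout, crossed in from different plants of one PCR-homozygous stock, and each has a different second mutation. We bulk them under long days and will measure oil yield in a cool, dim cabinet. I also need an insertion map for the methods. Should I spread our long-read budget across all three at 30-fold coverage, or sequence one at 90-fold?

Your second option would let one relative vouch for the rest. That is risky when each began with a different individual, because a source can be uniform for a marker while varying in ways the marker cannot register. Taking one parent at a time can turn that variation into fixed differences between lines.

Your candidates each sampled the lipase stock afresh. If one picked up a duplicated block of neighbouring genes that hampered growth in the cabinet, you would blame its second mutation and might discard your best combination. No amount of coverage on another candidate would reveal this.

Sequence all three. Lines with the same insertion and the same PCR bands can differ by a large adjacent rearrangement, even while looking alike under long days. A mixed parental stock is probably responsible, although we don't know how common this is.

Take DNA from the seed generation going into the yield test, and assemble each locus separately. A duplication longer than your reads can leave the flanks looking normal, so also plot depth across several hundred kilobases on both sides. Relative to the genome median, a stretch near 1.5 suggests a heterozygous duplication, and one near 2 a homozygous duplication. If you find either, locate its ends with split reads and test whether yield cosegregates with it before choosing your line.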